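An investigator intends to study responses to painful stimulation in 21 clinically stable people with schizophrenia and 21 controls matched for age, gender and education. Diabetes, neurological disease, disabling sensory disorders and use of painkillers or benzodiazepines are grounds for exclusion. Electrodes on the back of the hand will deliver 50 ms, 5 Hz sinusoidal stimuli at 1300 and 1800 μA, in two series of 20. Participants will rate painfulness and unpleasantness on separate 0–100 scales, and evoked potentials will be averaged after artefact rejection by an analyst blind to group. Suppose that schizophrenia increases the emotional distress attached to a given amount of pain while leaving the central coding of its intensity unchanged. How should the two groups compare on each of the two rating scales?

Current passed through the skin excites sensory nerve fibres directly, and the resulting pain has two partly separable dimensions. Painfulness ratings mainly report sensory intensity, whereas unpleasantness ratings report the distress attached to it.

Poorer touch sensitivity in patients would matter if it meant that the same current generated substantially less nociceptive input. That is unlikely here. Electrical stimulation bypasses the touch receptors, these currents are well above ordinary detection thresholds, and the exclusions remove the main causes of impaired nerve function and drug-induced analgesia. Age and gender are also matched, so the groups should receive comparable input.

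With intensity coding unchanged, patients and controls should give similar painfulness ratings at each current. Patients should give higher unpleasantness ratings, including when compared with controls reporting the same painfulness. Both groups should rate 1800 μA above 1300 μA on both scales. Individual scores will overlap, but the expected group pattern is greater unpleasantness in schizophrenia with little or no difference in painfulness.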